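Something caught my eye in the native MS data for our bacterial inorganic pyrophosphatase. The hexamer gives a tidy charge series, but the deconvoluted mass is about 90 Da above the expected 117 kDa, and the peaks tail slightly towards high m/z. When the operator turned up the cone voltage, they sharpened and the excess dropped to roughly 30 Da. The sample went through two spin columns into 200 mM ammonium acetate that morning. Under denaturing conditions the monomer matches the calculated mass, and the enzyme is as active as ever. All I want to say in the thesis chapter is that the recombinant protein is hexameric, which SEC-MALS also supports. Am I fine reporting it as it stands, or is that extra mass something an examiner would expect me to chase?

You're fine reporting it as it stands. An excess of 90 Da on 117 kDa is less than 0.1%, which is good agreement for native MS and trivial beside a subunit mass of about 19.5 kDa.

Gentle source conditions leave a little water, buffer and salt attached to the complex. Tailing towards high m/z, with peaks that sharpen and lose mass at higher cone voltage, is just what that looks like. Your denatured monomer mass also confirms that the protein itself is as expected, so there is nothing to chase.

You could write: "Native MS showed a hexamer, in agreement with SEC-MALS. The measured mass exceeded the calculated value by approximately 90 Da, falling to approximately 30 Da at higher cone voltage, consistent with residual solvent and salt adducts. The monomer mass under denaturing conditions matched the calculated value."

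Show the spectrum with its charge states labelled, give the calculated and observed masses, and put the buffer and both cone voltages in the methods. Ask the operator for the settings and raw files now, while they are easy to find.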